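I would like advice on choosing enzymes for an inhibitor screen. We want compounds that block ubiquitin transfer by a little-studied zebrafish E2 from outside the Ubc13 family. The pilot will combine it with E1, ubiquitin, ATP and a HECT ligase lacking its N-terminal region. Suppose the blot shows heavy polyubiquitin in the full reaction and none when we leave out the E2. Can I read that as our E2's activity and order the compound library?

The customary comparison is with and without E2, but it removes the protein's binding surface and any contaminants along with its catalysis. Your screen could end up tracking a signal that involves no transfer by your target. A shortened human HECT ligase can give this same pattern with a protozoan variant incapable of carrying ubiquitin. That rests on little evidence, so check whether it applies to your pair.

Spend one extra purification on the catalytic cysteine-to-alanine mutant. Prepare it separately, confirm folding, and repeat the pilot with matched amounts of mutant and wild type, plus the E2-free reaction.

Next, leave out the ligase and incubate 2.5 µM E2 with 300 nM E1, 20 µM ubiquitin and 5 mM ATP at room temperature for up to ten minutes. An upshifted E2 band that vanishes on reduction proves charging only. Cross-check onward transfer with a compatible RING ligase.

If the mutant supports polyubiquitin, postpone screening and see whether new preparations or full-length ligase help. Order the library once your E2 charges and the screening signal requires its cysteine.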